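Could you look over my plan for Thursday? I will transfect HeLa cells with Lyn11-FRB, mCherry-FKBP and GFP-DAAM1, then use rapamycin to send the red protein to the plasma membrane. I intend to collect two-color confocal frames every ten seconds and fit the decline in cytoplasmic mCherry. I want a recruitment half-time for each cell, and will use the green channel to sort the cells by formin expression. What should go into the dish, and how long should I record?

Add 1 µM rapamycin alone and record for about fifteen minutes. In HeLa cells, free FKBP reaches Lyn11-FRB within minutes, so that should cover the response you want to fit.

Your plasmids resemble a combination that does need extra help. When DAAM1 itself carries the FKBP tag in these cells, the intact actin network limits its movement, and an hour of rapamycin barely shifts it. That experiment calls for latrunculin A along with the rapamycin. Your FKBP, however, is attached only to mCherry. The formin has no dimerization tag and does not have to go anywhere for your measurement, so depolymerizing actin would disturb the cells for no benefit.

Take a minute of baseline frames, add the drug without moving the dish, and note the time of addition. Measure background-subtracted mCherry intensity in a cytoplasmic region clear of the nucleus and cell edge, and normalize it to the baseline. Then fit each decline and group the half-times by the GFP brightness you recorded before treatment.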